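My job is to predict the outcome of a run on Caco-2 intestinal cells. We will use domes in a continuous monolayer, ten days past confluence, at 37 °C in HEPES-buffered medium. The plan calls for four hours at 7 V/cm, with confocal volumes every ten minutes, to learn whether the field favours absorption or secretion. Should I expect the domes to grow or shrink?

Before guessing, I notice that we are treating a container's size as a flow meter while stimulating everything attached to it. When one input has two routes to a readout, the stronger route sets the sign, whether or not it is the one being studied.

The second route here would be movement. Many epithelia migrate collectively in a DC field, and each dome is joined to the sheet all around its base. Kidney domes deflate in such fields, probably because migration damages that attachment. If ours do likewise, I could report secretion when the field was really driving fluid into the dome.

I can't assume that Caco-2 behaves this way. Still, kidney domes switch to inflation once migration is stalled, so my tentative prediction is shrinkage where the sheet travels and swelling where it rests.

To find out, I'll first track flat Caco-2 monolayers at 7 V/cm. If they move, I'll titrate the PI3K inhibitor LY294002 toward zero velocity. About 25 µM stalls kidney cells and 50 µM sends them backwards, but our dose needs finding. I'll pretreat for an hour, maintain the drug throughout, and include treated and untreated shams. Then I'll plot volume change against local speed, which should show whether movement flips the response. Only domes with surroundings as still as the shams will count toward our conclusion about transport.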